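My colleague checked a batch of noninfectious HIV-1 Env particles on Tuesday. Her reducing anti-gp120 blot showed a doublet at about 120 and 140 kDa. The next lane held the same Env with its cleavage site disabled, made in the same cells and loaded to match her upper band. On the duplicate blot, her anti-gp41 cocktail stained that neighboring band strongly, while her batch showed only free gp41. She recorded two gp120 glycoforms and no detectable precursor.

Her entry can stand. Such a conclusion goes wrong when a cocktail recognizes free gp41 but fails on uncleaved gp160, leaving precursor near 140 kDa to pass as gp120. An antibody to the membrane-proximal external region is then needed to test the band. Here, though, the cocktail plainly detected a matching amount of the same Env in uncleaved form on the same membrane. Had her upper band been precursor, it would have stained too. She can file both images and use the batch without further blots.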